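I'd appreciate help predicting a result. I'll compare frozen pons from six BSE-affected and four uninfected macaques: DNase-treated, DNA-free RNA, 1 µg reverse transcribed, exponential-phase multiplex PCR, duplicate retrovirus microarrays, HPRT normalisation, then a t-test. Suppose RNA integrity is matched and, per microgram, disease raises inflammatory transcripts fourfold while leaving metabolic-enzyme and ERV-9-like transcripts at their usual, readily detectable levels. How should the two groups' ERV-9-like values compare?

Normalising to a housekeeping gene was developed for samples of broadly similar cellular makeup, and it relies on the reference contributing a constant amount per microgram of RNA. Prion-affected pons, with neuronal damage and gliosis, could break that assumption. If HPRT halved, an unchanged retroviral transcript would appear to double. However, HPRT is a metabolic enzyme of purine salvage, and such transcripts are stipulated to stay at their usual levels per microgram. That already accounts for any shift in cell composition, and matched integrity removes differential degradation. The denominator should therefore hold steady.

Retrovirus arrays were largely designed around human and other well-characterised sequences, and they rely on primers and probes matching their targets. Macaque sequences may match less well, but ERV-9-like elements are shared with Old World monkeys, and the transcripts are readily detectable here. Any loss of efficiency should apply to both groups, altering absolute signal without creating a difference between them.

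Multiplex PCR also relies on targets amplifying independently. Near plateau, a strongly induced target could consume shared reagents and depress the others. Here the reaction stays exponential, and the inflammatory transcripts are not targets of the retroviral primers, so their fourfold rise has little opportunity to interfere. Nor does it dilute the transcripts of interest, whose levels are already specified per microgram.

The two groups should therefore give about the same HPRT-normalised ERV-9-like values, with a BSE-to-control ratio near one and ordinary scatter between animals. The t-test will most likely be non-significant, correctly reflecting unchanged expression.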